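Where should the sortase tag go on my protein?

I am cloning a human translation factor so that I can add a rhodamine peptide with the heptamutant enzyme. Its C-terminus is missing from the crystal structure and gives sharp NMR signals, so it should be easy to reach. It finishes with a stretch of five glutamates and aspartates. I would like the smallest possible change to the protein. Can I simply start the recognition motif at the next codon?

Add one glycine ahead of the motif, besides the usual one behind it. An acidic stretch touching the motif can make ligation sluggish and incomplete, however mobile the tail is. With that glycine and a large peptide excess, expect most protein to react in around four hours at room temperature. If speed outweighs staying native, use a ten-residue glycine-serine linker, which may finish in half an hour. The evidence covers few proteins, and scarce dye peptide may react more slowly, so check a time course by intact mass at your real concentrations.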